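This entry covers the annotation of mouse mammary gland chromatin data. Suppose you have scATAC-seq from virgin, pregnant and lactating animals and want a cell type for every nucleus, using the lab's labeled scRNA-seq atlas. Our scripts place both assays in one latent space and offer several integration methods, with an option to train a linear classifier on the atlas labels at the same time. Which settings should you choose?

1. Set the classifier's loss weight to zero, unless you are using scDML. This is the setting people are most tempted to get wrong. Although scDML benefits greatly, most deep methods show no clear improvement on shared types, and GLUE gets worse. Roughly half also give more confident labels to ATAC-only types, and those labels are necessarily wrong.

2. Choose the method to suit your data. Use GLUE or bindSC if nothing is paired. With good mammary multiome data, use Bridge or paired GLUE, which are the most accurate overall. They can lose that advantage on datasets whose paired ATAC cells have around a thousand features or fewer.

3. Fit a k-nearest-neighbor classifier with k = 30 to the embedded atlas cells, and apply it to the nuclei. For nearly every method, this does better or no detectably worse than supervision on shared types.

4. Check that the atlas covers all your stages, because GLUE, bindSC and Bridge deal poorly with absent types even when unsupervised. If it lacks lactating tissue, for example, consider an initial scGCN pass and annotate nuclei with spread-out, low-confidence predictions by hand. This may help, but inspect markers as well.

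5. Test any proposal to turn the classifier on. Use annotated ATAC data, or multiome data with the pairing hidden, since accuracy on RNA cells doesn't measure transfer. Run zero and a few nonzero weights with several seeds each, keeping step 3 unchanged. It is not yet known whether tuning the weight generally rescues supervision.

6. Score held-out ATAC nuclei, preferably from other mice, by averaging recall across types. This balanced accuracy stops abundant epithelial cells from dominating the score.

7. Adopt a nonzero weight only if it beats zero by more than the variation between seeds and passes a check for overconfidence on ATAC-only types. Otherwise, leave it at zero.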